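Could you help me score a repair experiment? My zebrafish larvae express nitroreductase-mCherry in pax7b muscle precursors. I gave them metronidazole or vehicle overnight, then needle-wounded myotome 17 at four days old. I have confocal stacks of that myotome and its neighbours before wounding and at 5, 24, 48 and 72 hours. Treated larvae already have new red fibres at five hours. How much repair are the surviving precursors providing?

Those early fibres may owe nothing to precursors. Dying cells probably release mCherry that enters injured fibres, so counting everything red would overstate survival and understate your ablation. Vehicle and unwounded controls will miss this, because it needs both ablation and injury.

Match individual fibres across your stacks and sort them by history. Set aside those that were red before wounding. Exclude, as probable uptake, those that redden within hours, only at wounds in treated larvae, and then fade. Count as candidate repair only those that gain lasting label from about one to two days, taking the exact window from your vehicle larvae. Report the excluded numbers, since even a few matter when real repair is scarce.

Measure survival separately by counting intact mononucleate precursors against vehicle, omitting and reporting fast-moving, debris-filled phagocytes. Add an independent reporter, because your transgene may miss some precursors.

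Uptake is inferred and has not been shown directly. To check doubtful labelling, image further larvae every ten minutes and look for a mononucleate cell merging with a fibre as the colour spreads.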